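How living material is kept beforehand can decide how it performs. C57BL/6J mice that watch others receive tones and shocks learn that fear more readily themselves. Housing the watchers alone from the previous day weakens their later learning, for unknown reasons.

Similarly, the hormone angiotensin II suppresses a fat-handling gene in cultured rat visceral fat, but appears inactive if the donor was fasted, probably because a signalling protein is scarce. Both assays register something that happened before they began.

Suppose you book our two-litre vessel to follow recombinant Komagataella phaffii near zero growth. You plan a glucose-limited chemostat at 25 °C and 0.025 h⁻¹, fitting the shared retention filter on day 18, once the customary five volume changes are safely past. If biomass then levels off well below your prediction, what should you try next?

We would examine the waiting period, since cells can retain its effects after conditions change. Your chemostat is the counterpart of the animals' housing or feeding, and could make a sound strain seem poor. Here, though, what you must control is duration.

At this rate, 18 days instead of 12 can nearly double maintenance demand and reduce viability and biomass yield, despite nominal steady state. This is unexplained and rests on one strain. Check for filter leaks and feed errors, then repeat with a shorter chemostat. Book the filter first, inoculate to reach about seven volume changes on that date, and confirm steady state before switching. If the booking slips, inoculate later.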